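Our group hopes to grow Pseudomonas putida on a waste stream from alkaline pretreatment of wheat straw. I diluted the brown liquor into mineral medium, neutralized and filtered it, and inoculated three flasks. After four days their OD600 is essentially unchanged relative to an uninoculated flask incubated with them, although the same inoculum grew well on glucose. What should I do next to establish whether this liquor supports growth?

Most people would dilute the liquor further and repeat the readings against uninoculated medium. Dilution may ease inhibition, but that blank still misses any color the bacteria remove, and lost color subtracts from the turbidity they add. In poplar hydrolysate, wild-type and tolerant Clostridium thermocellum can remove enough to push OD600 below zero. Whether your organism does this to straw liquor needs checking.

Rerun the present concentration with your glucose control. At inoculation and each day, measure a mixed sample from every flask against water, pellet the cells, and immediately measure the clear liquid with the same cuvette and dilution. The first value minus the second is the cell OD. An increase larger than the variation among flasks indicates growth.

Handle the uninoculated flask likewise, since precipitated lignin would also pellet. Verify the subtraction with cell counts, especially where it shows little change. If the culture supernatants always match the uninoculated one, you can return to your usual blank. If cell OD and counts both stay level, report no growth over four days and then try weaker liquor.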